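How can an enzyme remodel a protein complex without the change showing? Akt binds only a tiny fraction of its target complexes. Collect them all, and the untouched majority conceals the effect, which appears when only Akt-bound complexes are collected. In general, a measurement of everything says little about a minor fraction.

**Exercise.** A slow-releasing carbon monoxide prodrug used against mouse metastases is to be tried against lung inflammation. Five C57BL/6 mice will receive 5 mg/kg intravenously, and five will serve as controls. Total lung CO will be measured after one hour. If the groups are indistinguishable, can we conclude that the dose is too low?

**Solution.** No. This assay also counts a small fraction together with a large one that can obscure it. Endogenous CO corresponds to the untouched complexes, and delivered CO to the few that Akt binds. This dose can slow metastasis without measurably raising lung CO, probably because the background hides it. Whether it reduces inflammation is unknown, but escalating now could overshoot.

There is no equivalent here of collecting just the bound fraction, so judge the dose by its effect. Choose an inflammatory endpoint beforehand, such as neutrophils in lung washings. Compare several doses, including 5 mg/kg, with their matched CO-depleted products, and check tolerability. Keep the lowest tolerated dose that gives a clear and useful improvement, whatever the tissue CO reads.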